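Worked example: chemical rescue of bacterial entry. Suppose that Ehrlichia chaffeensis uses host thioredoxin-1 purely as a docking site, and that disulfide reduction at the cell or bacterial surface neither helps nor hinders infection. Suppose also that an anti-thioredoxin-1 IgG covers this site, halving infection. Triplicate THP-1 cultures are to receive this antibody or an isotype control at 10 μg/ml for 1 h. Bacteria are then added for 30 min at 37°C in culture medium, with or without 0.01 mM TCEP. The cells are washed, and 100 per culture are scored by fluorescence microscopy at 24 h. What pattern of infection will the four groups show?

The misleading outcome here would be restored infection in the antibody-plus-TCEP group, suggesting that a chemical reductant had replaced thioredoxin activity. The isotype groups could look normal throughout, because they cannot reveal damage to the blocking antibody. Working backwards, TCEP would have to uncover the docking site during the 30 minutes allowed for entry.

One route is reduction of the IgG itself. At 10 μg/ml, the antibody is about 67 nM, so 10 μM TCEP is a roughly 150-fold molar excess, and some hinge and other interchain disulfides could be cleaved. However, cleavage is not inactivation. Heavy and light chains remain associated through strong noncovalent contacts, and the buried disulfides that stabilise the binding domains resist reduction without denaturation. Even deliberately hinge-reduced antibodies usually retain binding. Moreover, ordinary RPMI contains about 200 μM cystine, a twentyfold excess over TCEP, which competes for and consumes the reductant. A convincing rescue would require much of the already bound antibody to let go, which is very unlikely under these conditions.

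A second route is reduction of thioredoxin-1, altering the epitope enough to release the antibody. Its active-site disulfide is accessible, but reduction causes only a small, local structural change. The antibody would have to be unusually selective for the oxidised form, and nothing given suggests that it is.

The expected pattern is therefore inhibition by the antibody with no rescue by TCEP. With the isotype control lacking TCEP set to 100%, isotype plus TCEP should be about 100%, anti-thioredoxin-1 alone about 50%, and anti-thioredoxin-1 plus TCEP also about 50%. The docking site remains covered, and surface reduction has, by assumption, no effect on infection.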